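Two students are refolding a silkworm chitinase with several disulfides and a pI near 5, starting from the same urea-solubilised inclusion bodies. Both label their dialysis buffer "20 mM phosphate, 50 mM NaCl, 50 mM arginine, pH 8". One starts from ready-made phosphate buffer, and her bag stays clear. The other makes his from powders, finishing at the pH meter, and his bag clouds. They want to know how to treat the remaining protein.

**1. What is wrong with concluding that arginine works unreliably at pH 8?**

That conclusion assumes both baths were at pH 8. Arginine free base, unlike the hydrochloride, lifts this weak buffer to around 10–10.5. She kept that rise, whereas he titrated it away. Alkalinity may strengthen repulsion between chains and hasten disulfide exchange, so his correction could have removed the protection.

**2. How should they check this explanation?**

They should prepare phosphate and salt at pH 8.0, then add 8.71 g/L free base and measure the pH cold. One share remains uncorrected, and others are lowered to 9 and 8 with HCl. Each gets its own small bag of gradually diluted protein at 0.5 mg/mL or less. Cold dialysis lasts about 16 hours, plus 6–12 hours after a buffer change.

**3. What decides the treatment of the main batch?**

Total recovered activity at a single assay pH decides it, because clear solutions can contain misfolded enzyme. The evidence is too slight to define a pH threshold, and prolonged alkalinity causes chemical damage.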